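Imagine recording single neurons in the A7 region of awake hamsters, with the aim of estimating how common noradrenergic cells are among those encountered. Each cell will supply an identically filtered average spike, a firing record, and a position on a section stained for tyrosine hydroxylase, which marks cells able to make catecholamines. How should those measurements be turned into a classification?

Draw a spike with its main peak upward. Let D2 run from onset to the baseline crossing after that peak, and D3 from onset to the following trough.

In ordinary rat A7 spikes, these times scale together, so D3 ≈ 1.5 × D2. Putative noradrenergic cells there, mostly unnotched, follow D3 = k × D2, with k above about 1.7 for glass electrodes and a 0.3–3 kHz filter. Since D2 varies between cells, a large D2 with a small multiplier can give the same D3 as a small D2 with a large one. A width threshold therefore mixes the classes. Dividing removes the shared scale and leaves k = D3/D2.

The algebra applies anywhere, but it cannot tell us that hamsters have two such classes. Check that ordinary spikes give about 1.5, revisiting landmarks and filtering otherwise. Then plot D3 and k, marking cells that fire regularly near 1 Hz among stained neurons. Choose k if it separates them better, cutting only at a visible gap. Choose D3 if it performs equally, and histology with firing if both fail.

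A late trough is not exclusive to one transmitter, so count a cell as putative noradrenergic only when it also lies among stained neurons.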